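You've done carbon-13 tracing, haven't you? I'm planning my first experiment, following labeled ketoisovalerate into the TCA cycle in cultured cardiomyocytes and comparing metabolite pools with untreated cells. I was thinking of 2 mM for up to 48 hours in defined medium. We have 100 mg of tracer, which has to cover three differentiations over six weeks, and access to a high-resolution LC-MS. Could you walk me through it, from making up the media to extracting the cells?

I haven't, being an AI, but I'd pilot 0.2, 0.5 and 2 mM at 2, 8, 24 and 48 hours, since 2 mM is far above physiological and may shift pools. Include dose-matched unlabeled controls alongside untreated cells.

Your 100 mg, as sodium salt, makes roughly 350 mL at 2 mM. Freeze filtered 100 mM aqueous stock in single-use aliquots at -80 °C and add it to medium on the day, so storage doesn't confound your differentiations. Related keto acids can degrade riboflavin, which the TCA cycle needs. Ketoisovalerate may not, but in the pilot, compare riboflavin in cell-free medium with and without it after 48 hours at 37 °C.

Use triplicate 12-well cultures with 1 mL each. Rinse quickly with cold saline, scrape into 80% methanol on dry ice, spin cold and freeze the supernatant, normalizing to pellet protein.

Run negative-mode HILIC and correct for natural abundance. With uniform labeling, look for M+3 succinate and malate. Enrichment may be low, so check M+4 3-hydroxyisobutyrate for oxidation and M+5 valine for reamination.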